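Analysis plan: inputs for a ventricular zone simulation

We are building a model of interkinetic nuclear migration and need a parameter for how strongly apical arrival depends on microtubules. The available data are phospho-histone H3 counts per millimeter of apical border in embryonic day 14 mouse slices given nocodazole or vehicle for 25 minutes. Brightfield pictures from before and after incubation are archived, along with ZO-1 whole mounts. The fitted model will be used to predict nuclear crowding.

The model will be fitted to densities adjusted for tissue expansion. Brief nocodazole exposure can flatten the wall and extend its apical border by 20–30%, diluting mitoses by around a fifth. A fit to raw values would attribute that dilution to failed transport and distort every crowding prediction.

Expansion has not been seen consistently across labs, so we will first check the archive. Apical contours will be traced between identical landmarks in the section plane, giving s = (treated after/before length) / (vehicle after/before length). Each treated density will be multiplied by s. We will tabulate both densities with s and propagate its uncertainty into the simulation.

Mean endfoot area in the whole mounts will show whether spreading was equal in both directions. If so, our fixed-thickness sections need s² instead, and the effect may change sign.

Adjusted counts still reflect both arrival and mitotic exit, which nocodazole can slow. The arrival parameter will therefore remain provisional until nuclei have been tracked live.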